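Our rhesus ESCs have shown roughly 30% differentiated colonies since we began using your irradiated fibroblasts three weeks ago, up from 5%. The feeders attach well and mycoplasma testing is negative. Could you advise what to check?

The likeliest cause is a mismatch in effective feeder density, since our cells may give different coverage from your previous ones even when they attach well. Rhesus ESCs often need a denser layer than human lines. Count viable cells after thawing and check the layer on days four and five, as well as the morning after plating. Too few feeders typically give flat colonies that differentiate at the edges, while too many give cramped, piled-up ones.

Next is a lot that provides weaker support or fades early. Plate the feeders on 0.1% gelatin, use them within one to three days, and rinse off their serum-containing medium before adding ESCs, since serum carryover can promote differentiation. Check whether the mouse strain differs from your previous feeders too.

The other possibility is a medium change around the same time, particularly a new lot of serum replacement or ageing FGF2. Use a fresh FGF2 aliquot, feed daily, and go back to the earlier serum replacement lot if it changed.

To separate these, split undifferentiated colonies onto our feeders at about 20,000, 35,000 and 50,000 viable cells per cm², alongside your previous feeders if you have any. Add an extra well at the middle density with twice your usual FGF2, and score over two passages. If one density restores your baseline, adopt it. If only the old feeders or extra FGF2 help, suspect weak support from this lot. If the old feeders also fail, look to the medium or the ESCs themselves.

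Meanwhile, pick good colonies by hand and passage before they touch, because differentiated cells carried forward can hide an improvement. If they haven't recovered in two or three passages, thaw an earlier vial into the best condition.

Should none of the densities work, please switch lots and send us the lot number, your counts and a few photographs so we can investigate.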